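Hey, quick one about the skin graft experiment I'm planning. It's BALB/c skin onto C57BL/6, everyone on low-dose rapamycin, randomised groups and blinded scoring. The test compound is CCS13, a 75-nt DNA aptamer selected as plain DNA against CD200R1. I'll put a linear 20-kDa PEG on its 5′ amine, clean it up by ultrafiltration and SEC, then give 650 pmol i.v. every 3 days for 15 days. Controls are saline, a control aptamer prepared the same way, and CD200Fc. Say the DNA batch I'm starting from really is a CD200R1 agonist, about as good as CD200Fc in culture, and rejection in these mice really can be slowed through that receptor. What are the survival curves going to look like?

An aptamer works through its fold, and the PEG slows kidney clearance. PEG could obstruct binding, but one flexible chain on the end of a 75-mer is usually tolerated, so I'd expect activity to survive. Your dose gives roughly 0.5 µM in plasma initially, leaving room for some lost affinity.

Saline and control aptamer curves should overlap and fall first, probably at around two weeks, depending on the rapamycin dose. PEG-CCS13 and CD200Fc should both shift right, probably by days to a couple of weeks, though equal potency in culture doesn't guarantee identical curves. With this full mismatch and dosing ending on day 15, expect those grafts to be rejected eventually too.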